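A cell biologist would naturally assume that blocking a signal lowers its total. But the protein DLC1 can suppress the molecular switch Rho along a cell's underside while activity elsewhere keeps the whole-cell measurement steady.

A neuroscientist might equally expect a rhythmically driven neuron to score highly for regular timing. If it fires at two opposite moments of each cycle, though, the peaks cancel in the score. Both summaries lose information by combining unlike parts.

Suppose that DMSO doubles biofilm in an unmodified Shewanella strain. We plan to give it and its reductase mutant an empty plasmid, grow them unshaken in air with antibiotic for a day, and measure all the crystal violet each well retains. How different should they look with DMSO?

This too is a combined score, whose proportional response shrinks as its inert portion grows. The well bottom resembles the cell's underside, and the waterline ring resembles everything else. No cancellation is needed, since a larger ring alone could make the strains indistinguishable and the reductase appear dispensable.

Expect possibly much less than twofold. DMSO-driven biofilm can gather mainly on the bottom, and an empty plasmid can swell the ring enough to hide the difference, though how widely this happens is unknown. Grow both strains without plasmids as well, each with and without DMSO. View and photograph the stained wells sideways and from underneath, and compare bottoms with bottoms and rings with rings before dissolving the dye.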